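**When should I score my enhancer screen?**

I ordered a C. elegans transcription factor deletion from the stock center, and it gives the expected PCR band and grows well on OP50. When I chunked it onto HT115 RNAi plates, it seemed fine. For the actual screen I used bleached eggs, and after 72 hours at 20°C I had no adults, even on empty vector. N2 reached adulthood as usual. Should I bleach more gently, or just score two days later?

**Best answer**

Check the strain before changing either. Deletion stocks from random mutagenesis carry other mutations, and one can be nearly harmless on OP50 but severe on HT115 alone. RB2355, for instance, has a background mutation in the copper importer *chca-1*, whose loss makes development on HT115 take about twice as long. Your chunked plates are no reassurance, because chunking transfers OP50, and as little as 1% can mask that defect.

1. Put bleached eggs of your stock and N2 on OP50 and on pure empty-vector HT115. Time them to mid-L4, using three replicates of more than 50 worms and allowing at least five days. Normal growth on OP50 also argues against bleach damage.
2. Include an independent null, preferably a CRISPR deletion in your N2. This is the most informative control. If it grows normally on HT115, suspect your stock's background and consider screening with the new allele.
3. To keep the original, outcross it and establish several homozygous lines. A second mutation persists with probability (1 − r)^n, for recombination fraction r and n selected meioses. Six leave about 2% if it is unlinked, but 74% at 5 cM.
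4. Retest every line on pure HT115, with siblings on OP50. Keep those that carry your deletion and match the independent allele. Delay in all lines could still mean linkage.
5. If the delay persists, try 10 µM copper chloride. Rescue suggests copper deficiency without identifying a gene. Map and sequence, confirm by transgenic rescue, and pick recombinants by genotyping both loci. Adding copper to the screen would merely conceal the mutation.
6. Now choose your scoring time. Compare each clone with the same genotype on empty vector, and confirm hits with the second allele.

The precedent is a single stock, so your cause may differ. If both alleles are delayed and your transcription factor gene rescues them, the phenotype is real and scoring later is appropriate.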